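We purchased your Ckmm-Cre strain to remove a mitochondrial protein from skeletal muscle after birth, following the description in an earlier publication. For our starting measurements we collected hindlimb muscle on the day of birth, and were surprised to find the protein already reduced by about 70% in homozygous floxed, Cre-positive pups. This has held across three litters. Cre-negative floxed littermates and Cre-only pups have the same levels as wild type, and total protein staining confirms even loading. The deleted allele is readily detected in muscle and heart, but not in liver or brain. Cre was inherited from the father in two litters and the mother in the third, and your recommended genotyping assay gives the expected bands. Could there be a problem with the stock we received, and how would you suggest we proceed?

Your results don't suggest a problem with the stock. Ckmm-Cre becomes active before birth, as muscle creatine kinase expression begins around E13, so substantial loss in newborns is plausible, especially for a short-lived protein. "Postnatal" better describes when activity peaks. Your controls and deletion in muscle and heart fit a correctly working line.

If prenatal loss is acceptable, keep the cross and treat birth as an already depleted time point. Blotting E13.5, E15.5 and E17.5 muscle would establish the onset. Monitor the heart too, since mitochondrial knockouts with this driver often develop cardiomyopathy.

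If you need normal muscle at birth, switch to tamoxifen-inducible HSA-MerCreMer, which largely spares the heart. Include tamoxifen-treated Cre-only controls and uninduced floxed, Cre-positive mice to check leakiness. HSA-rtTA with tetO-Cre is a good alternative if tamoxifen would confound your measurements.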